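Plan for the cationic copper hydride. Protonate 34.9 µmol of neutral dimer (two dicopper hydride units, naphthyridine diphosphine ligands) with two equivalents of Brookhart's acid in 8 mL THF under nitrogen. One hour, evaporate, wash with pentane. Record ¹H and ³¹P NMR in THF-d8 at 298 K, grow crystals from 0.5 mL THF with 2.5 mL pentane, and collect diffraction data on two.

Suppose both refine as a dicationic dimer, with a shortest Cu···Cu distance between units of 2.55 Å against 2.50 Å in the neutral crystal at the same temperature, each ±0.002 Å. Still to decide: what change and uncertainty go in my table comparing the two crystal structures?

I am comparing the same contact in two dimers measured at the same temperature, so thermal expansion should not bias the subtraction. The difference is 2.55 minus 2.50, or 0.05 Å. Treating each ±0.002 Å as an independent standard uncertainty, I add them in quadrature and get 0.0028 Å. The change is about eighteen times that.

Could crystallisation be pairing cations that stay apart in THF? It could, since they repel each other and the lattice supplies counterions and packing forces. That would matter for a claim about the dissolved species, but this table compares crystals, and both compounds are dimers there. Even complete dissociation in solution would leave the entry unchanged.

I also wonder whether the refinement uncertainties are optimistic, as they often are by roughly a factor of two. Doubling them still leaves a difference of about nine standard uncertainties, and they would need to be about six times too small to make it marginal. Agreement between the two cationic crystals makes that unlikely.

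I would therefore enter an increase of 0.050 ± 0.003 Å, or +0.050(3) Å, about 2%, in the shortest Cu···Cu distance between units, taking the final digit from the unrounded refined distances. I would list both cationic determinations, give the collection temperature, and footnote the uncertainty as one standard uncertainty propagated from the refinements.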